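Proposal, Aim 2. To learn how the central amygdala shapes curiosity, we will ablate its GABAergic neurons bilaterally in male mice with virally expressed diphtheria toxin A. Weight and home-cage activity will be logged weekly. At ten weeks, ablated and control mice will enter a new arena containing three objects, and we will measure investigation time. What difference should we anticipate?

Review. This aim permanently removes a source of inhibition and treats the rest of the brain as unchanged. Yet cells released from inhibition may begin to discharge together, producing episodes that stop behaviour for reasons unrelated to motivation. If handling or testing brings those episodes on, routine health records can look entirely normal.

Here the released cells are probably the excitatory neurons of the posterior basolateral amygdala, and the potential trigger is the move to the arena. Whatever the lesion does to curiosity, seizures and the sluggishness after them would push investigation time down. The authors could report lost interest where there is none, or miss a real increase.

They should anticipate epilepsy. It can emerge within one to two months of this ablation, and although the evidence is limited, most or all of their ablated mice may be affected by week ten. Some may die. Novel surroundings appear to provoke the seizures, so low exploration cannot be interpreted without video-EEG from the session itself.

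I ask for synchronized recordings in both groups, covering several days at home, the transfer and the arena. Pauses should be matched to the EEG, and investigation analysed both including and excluding seizures and postictal suppression. Seizure incidence and deaths should be reported. For a claim about normal curiosity, I would prefer acute reversible inhibition, also under EEG, because that is not established as seizure-free either.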